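In molar ascorbate, a positively charged dye that must clump together to make hydrogen under light can dissolve and stop working. The ascorbate is there only to donate electrons, but it probably also displaces the counterions holding the clumps together.

Likewise, an ion channel purified with the stabiliser cholesteryl hemisuccinate can look identical with and without its activator, malate. The stabiliser accumulates in the detergent around the protein, and probably occupies the malate sites. Each helper is so plentiful where the action occurs that a side effect takes over.

**Exercise**

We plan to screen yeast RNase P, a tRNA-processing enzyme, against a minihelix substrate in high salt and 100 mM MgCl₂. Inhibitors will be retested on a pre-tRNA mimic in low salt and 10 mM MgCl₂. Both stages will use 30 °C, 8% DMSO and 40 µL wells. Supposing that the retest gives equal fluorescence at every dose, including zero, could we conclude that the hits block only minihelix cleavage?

**Solution**

One background component, at about one molar, is being carried into different chemical surroundings. Anything so abundant can suppress a process through otherwise negligible interactions. DMSO corresponds to the ascorbate, and, like the stabiliser, it is present on both sides of the comparison. If it stalls every well, real inhibitors will have nothing left to inhibit and will seem inactive.

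The conclusion would therefore be premature. A bacterial RNase P that withstands 30% DMSO on a minihelix in high magnesium and salt withstands only about 2% on the mimic with less of each. Yeast needs its own test. The channel's stabiliser can simply be omitted, but these compounds need some solvent, so compare initial rates at 0, 0.5, 1, 2, 5 and 8% DMSO. If the required level slows cleavage, try fresh stocks in PEG 200, confirm solubility and enzyme tolerance up to 10%, and repeat the curves beside a solvent-free control.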